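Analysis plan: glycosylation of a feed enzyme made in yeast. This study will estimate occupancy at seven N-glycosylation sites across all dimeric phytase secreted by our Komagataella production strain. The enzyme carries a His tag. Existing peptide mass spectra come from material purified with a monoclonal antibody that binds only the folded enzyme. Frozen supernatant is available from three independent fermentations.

The primary estimate will come from nickel capture followed by size exclusion, with the dimer confirmed by native gel. Conformation-dependent antibodies select subpopulations and can overstate occupancy by about 20 percentage points or more, even far from the epitope.

Because evidence for this is limited and may not transfer to phytase, we will split each supernatant between both routes and analyze the portions identically. Occupancy will equal glycosylated signal divided by glycosylated plus unglycosylated signal. Each site's route difference will be assessed against variation among fermentations. Existing results will be labeled as antibody-captured and left uncorrected.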